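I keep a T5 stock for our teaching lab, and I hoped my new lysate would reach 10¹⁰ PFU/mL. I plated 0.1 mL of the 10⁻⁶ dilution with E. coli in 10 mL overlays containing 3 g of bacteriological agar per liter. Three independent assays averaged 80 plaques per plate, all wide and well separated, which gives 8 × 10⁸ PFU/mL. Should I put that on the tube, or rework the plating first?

Label the tube 8 × 10⁸ PFU/mL and carry on. Plating deserves suspicion when the overlay is stiff enough to hide plaques. Conventional 0.5–0.75% agar can underestimate titer severalfold, and agarose can give smaller, fewer plaques than agar at the same low percentage. Your 3 g per liter is 0.3% ordinary agar, already the recommended routine overlay, and your wide plaques show that the phage spreads well. There is no reason to blame the gel for the modest yield. Your arithmetic is right, so record the recipe and keep using it.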